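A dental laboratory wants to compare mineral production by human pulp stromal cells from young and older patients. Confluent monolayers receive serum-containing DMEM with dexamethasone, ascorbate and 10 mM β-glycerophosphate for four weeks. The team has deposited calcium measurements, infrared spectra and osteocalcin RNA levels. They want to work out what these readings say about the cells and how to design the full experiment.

Begin with where the phosphate comes from. Between feeds,

free phosphate = starting phosphate + phosphate released − phosphate taken up or deposited.

Release from β-glycerophosphate depends mostly on alkaline phosphatase, with some occurring in the medium alone. It therefore varies among patients, accelerates with differentiation and starts over at each feed. Since phosphate affects both deposition and osteocalcin, an apparent age effect may partly be a dose effect. Less β-glycerophosphate only shrinks this term. Omitting it and supplying inorganic phosphate removes its contribution.

Next, derive the dose. Precipitation becomes possible when total calcium times total phosphate exceeds about 5.5 mM², although matrix inhibitors tolerate some excess. With 2 mM calcium and 1 mM basal phosphate, the product is 2, too low for mineral. Adding 3 mM gives 8, a modest excess. Adding 10 mM gives over 20, inviting spontaneous precipitation.

Finally, such precipitate tends to carry less calcium per phosphate than bone does, so composition provides a screen where infrared may show nothing amiss. The procedure follows.

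1. Blend 0.3 M dibasic and monobasic sodium phosphate, about four to one, to pH 7.4, and sterile-filter.
2. Use this at 1:100, in place of β-glycerophosphate, in low-glucose DMEM with 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES.
3. Feed confluent layers on gelatin twice weekly for 28 days, remaking medium weekly. Keep induced RNA controls at basal phosphate.
4. Rinse and fix with Tris-buffered saline as the buffer. Scrape into 1 M hydrochloric acid, incubate for 48 hours at 37 °C, and clarify by centrifugation.
5. Determine calcium with o-cresolphthalein complexone and phosphate with malachite green. Report both, with their molar ratio. Distrust deposits well beneath 1.63. Bound ions also contribute, so identify the phase by X-ray diffraction.

These figures rest on limited marrow-cell work that other laboratories have not consistently matched. Retitrate for pulp cells, and track phosphate in spent medium.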